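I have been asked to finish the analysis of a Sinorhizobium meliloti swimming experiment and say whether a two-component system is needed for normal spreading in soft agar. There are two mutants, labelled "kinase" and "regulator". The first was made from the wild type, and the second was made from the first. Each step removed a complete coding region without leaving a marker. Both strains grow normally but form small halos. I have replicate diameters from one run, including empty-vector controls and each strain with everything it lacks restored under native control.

My first concern is what remains in these cells. Matching defects can mislead when each mutant keeps one member of the pair, since a stranded kinase or regulator might disturb motility by itself. Rescue would not reveal that, because it also gives the stranded protein its partner back.

The strain history answers this. The regulator gene was removed from cells that had already lost the kinase, so the tube labelled "regulator" lacks both. Its small halos cannot come from a leftover partner, and I can analyse the plates as an ordinary deletion and rescue experiment.

I will compare each mutant's halo diameter with that of the empty-vector wild type, using independent cultures as replicates and reporting confidence intervals. Then I will compare the restored strains with their mutants and with the wild type. If the second mutant has a clear deficit that returning the pair corrects, I will write that the system is needed for normal spreading in this agar. I will give the full genotypes in the figure legend, and there is nothing more to construct.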